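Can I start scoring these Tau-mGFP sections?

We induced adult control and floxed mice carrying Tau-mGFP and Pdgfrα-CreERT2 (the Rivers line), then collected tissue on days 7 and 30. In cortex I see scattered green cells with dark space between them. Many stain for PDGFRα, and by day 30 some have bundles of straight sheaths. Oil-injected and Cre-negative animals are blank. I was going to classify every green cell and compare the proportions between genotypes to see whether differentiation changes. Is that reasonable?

Yes, score them as planned. The Tau-mGFP combination to be wary of involves the high-efficiency Kang BAC Pdgfrα-CreER driver, which can fill the tissue with so much GFP that single cells cannot be picked out. You have the separate Rivers line, and your well-spaced cells and blank controls are what a usable cross looks like. You have no reason to rebreed or adjust the tamoxifen.

The green PDGFRα-positive cells are expected, because this cross marks a share of progenitors as well as their descendants. Count them as progenitors. Call a cell premyelinating if it has neither PDGFRα nor internodes, and myelinating if it has internodes. Make sure a similar share of all progenitors is green in each genotype, then calculate the three proportions for each mouse. In motor cortex, expect only around a fifth to be myelinating at day 30.

The ordinary limits of a partial driver still apply. GFP does not prove deletion, so measure that independently, and back up your result, especially a negative one, with EdU in Kang mice lacking this reporter.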